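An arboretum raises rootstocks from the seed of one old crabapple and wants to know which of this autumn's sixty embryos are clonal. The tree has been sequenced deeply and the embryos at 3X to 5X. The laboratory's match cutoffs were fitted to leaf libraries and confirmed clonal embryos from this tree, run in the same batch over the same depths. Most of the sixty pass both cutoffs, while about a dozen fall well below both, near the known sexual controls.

Question 1: Most people would simply apply the laboratory's cutoffs. Is that sound here?

Yes. Cutoffs can mislead when they come from other plants, because some genotypes mismatch their own DNA unusually often at low coverage and their clones then resemble outcrosses. These cutoffs came from this very tree under the same conditions, so they already reflect her background error. The arboretum can use them as they stand.

Question 2: What are the steps for scoring the embryos?

Retain confident biallelic SNPs with support from at least 10–12 reads, keeping one per kilobase. Split them into sites where the tree is homozygous and sites where she is heterozygous, and require at least 50 in each set. For each set, divide matching sites by scored sites and multiply by 100.

Compare both percentages with the existing cutoffs, which are normally fifth-percentile quantile regression fits to the controls. If a cutoff varies with coverage, use its value at that embryo's depth. No extra allowance for real clones scoring below leaf DNA is needed, because confirmed clones were included in the fit.

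Call an embryo a likely clone if it clears both cutoffs, remembering that a selfed unreduced egg can do so too. A low heterozygous score alone indicates likely selfing. Two low scores indicate likely outcrossing. A low homozygous score alone suggests either an unreduced egg fertilized by another tree or a pollen parent resembling the mother.

Question 3: What should the arboretum report?

It should report the passing majority as probable clones and the dozen clear failures as probable outcrosses. Roughly 5% of true clones will slip under each cutoff, so any narrow misses deserve a borderline label. Flow cytometry of embryo and endosperm, ideally from this autumn's crop, is the usual check on those.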